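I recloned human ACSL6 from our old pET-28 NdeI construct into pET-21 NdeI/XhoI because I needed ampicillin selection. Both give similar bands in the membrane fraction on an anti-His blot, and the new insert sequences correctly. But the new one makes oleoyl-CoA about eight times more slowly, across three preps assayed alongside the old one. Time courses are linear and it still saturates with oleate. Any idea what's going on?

The likeliest cause is that you moved the His tag. Cloning into pET-28 at NdeI gives an N-terminal tag, whereas pET-21 NdeI/XhoI gives a C-terminal one when the insert has no stop codon. Your anti-His signal suggests that this is what you have. Even a short C-terminal tag can cost ACSL6 roughly as much activity as you've lost, while leaving expression and oleate saturation looking normal. The C-terminal domain of these enzymes rotates between the adenylation and thioester-forming steps, and extra residues probably hinder that movement. Not every construct suffers this way, so confirm it for yours.

I'd put the insert, with its stop codon restored, into pET-15b at NdeI/XhoI. That gives you ampicillin selection with essentially the same N-terminal His tag and thrombin site as before. Alongside it, add a stop codon before XhoI in your pET-21 construct, and assay both against the two existing versions. If the untagged protein recovers activity, the C-terminal tag was responsible. You'll need an ACSL6 antibody to compare their amounts.

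If only the pET-15b version recovers, the old N-terminal leader was probably helping translation or folding. Similar anti-His bands don't guarantee similar amounts of folded enzyme, because detection varies with tag position and aggregates also sediment with membranes. You can check this now by blotting a dilution series of your existing preps with anti-ACSL6, and by comparing how much stays in the supernatant at 100,000 × g after extraction with 1% dodecyl maltoside. If the new protein is much less extractable, induce at 18 °C with 0.1 mM IPTG.

While the cloning is under way, try both preps with three times your usual ATP and CoA, keeping ATP at or below 20 mM and magnesium in excess over it. Saturation with oleate doesn't show that the other substrates are saturating, and a narrower gap would point to a raised Km for one of them. Even if that helps, I'd use the N-terminally tagged version so that your results stay comparable with your earlier data. Remeasure any kinetics from the pET-21 preps instead of scaling them up, since the tag could affect both Km and Vmax.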